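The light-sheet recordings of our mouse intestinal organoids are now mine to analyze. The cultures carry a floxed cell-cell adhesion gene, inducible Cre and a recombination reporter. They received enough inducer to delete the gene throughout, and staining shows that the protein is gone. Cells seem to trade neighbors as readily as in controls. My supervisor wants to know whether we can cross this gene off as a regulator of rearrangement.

First I need sparse deletion, with exchanges scored by where the mutant cells sit. Complete deletion may weaken rival junctions equally and hide a dependence on relative adhesion. I'll lower the inducer dose and confirm by staining that the reporter tracks protein loss. For every quartet, I'll count mutants in the parting pair, the approaching pair and the surrounding ring, keeping those configurations separate. Each gets its own failure fraction, set against undeleted neighborhoods and fully deleted organoids. The gene stays a candidate unless well-sampled configurations all behave normally.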